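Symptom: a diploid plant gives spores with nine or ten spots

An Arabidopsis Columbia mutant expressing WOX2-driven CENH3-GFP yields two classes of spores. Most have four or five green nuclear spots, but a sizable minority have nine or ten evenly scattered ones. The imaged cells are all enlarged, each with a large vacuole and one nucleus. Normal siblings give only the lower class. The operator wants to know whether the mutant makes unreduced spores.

The likely cause is the obvious one: these spores have retained the parent's ten chromosomes.

Spurious spots are a problem in meiocytes, tetrads and newly released microspores, whose green autofluorescent dot persists until the mid-uninucleate stage. Enlarged, vacuolate cells with clear WOX2-driven labeling have already passed that point. The scattered pattern also differs from the doublets of the first pollen mitosis. There is no reason to subtract a dot or collect different buds.

Continue scoring through the full depth of each nucleus, aiming for three replicates of at least 100 spores. Plot the mutant and sibling distributions together. Classify cells with nine or ten dots as probably unreduced, and divide their number by the total scored to obtain the frequency. Keep the nines in that class, because adjacent centromeres sometimes merge into one bright spot. The same effect explains fours among normal spores.

The assay has not performed equally well in every lab, so check that your sibling counts peak at five in each session.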